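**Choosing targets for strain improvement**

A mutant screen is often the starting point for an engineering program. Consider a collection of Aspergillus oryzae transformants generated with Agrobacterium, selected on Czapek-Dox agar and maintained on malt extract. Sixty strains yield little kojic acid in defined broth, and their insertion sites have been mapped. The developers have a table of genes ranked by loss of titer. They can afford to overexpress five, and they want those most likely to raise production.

Taking the top five assumes that low titer reflects a specific role in production. However, a strain that cannot make an amino acid or vitamin will hardly grow in defined broth and may head the table. Overexpressing its gene may do nothing for yield.

Selection on Czapek-Dox does not exclude these auxotrophs. They may be fed by bacteria and untransformed hyphae on the plate, although this mechanism is unconfirmed, and malt extract sustains them afterward. The screen then enriches them. Their share of hits equals f × p / h, with f their frequency in the collection, p their probability of scoring, and h the overall hit rate. With p near one and a 1% hit rate, the enrichment is about a hundredfold.

The strains must therefore be classified before targets are chosen.

1. Isolate each from a single spore on rich medium, verify that no bacteria remain, and wash the spores.
2. Place equal inocula, widely separated, on rich agar, drug-free Czapek-Dox and production medium. After about a week, compare colony width and density with the parent's. This is the most informative step.
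3. Repeat on minimal medium with sucrose, glycerol, ethanol or an organic acid as sole carbon source.
4. Separate candidate auxotrophs, which thrive only on rich agar, from generally weak strains and those failing on certain carbon sources.
5. Attempt rescue with pooled and then individual amino acids, vitamins and nucleobases. Substitute ammonium for nitrate to reveal assimilation defects. Poor growth alone cannot establish a biosynthetic block, because peroxisome defects can mimic one.
6. Measure dry weight and titer in production broth with and without the rescuing supplement, and tally each class.

Where a supplement restores both growth and titer, lower that gene's priority. Draw the five targets from strains with normal biomass and low output, after verifying each gene by complementation or independent deletion.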